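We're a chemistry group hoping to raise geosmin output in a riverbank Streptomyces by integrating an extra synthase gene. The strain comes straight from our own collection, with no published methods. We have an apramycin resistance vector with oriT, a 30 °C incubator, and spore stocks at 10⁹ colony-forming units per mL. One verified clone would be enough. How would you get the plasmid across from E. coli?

Getting enough viable spores is the common obstacle with wild strains, but your stocks are ample.

With no method of its own, your strain invites you to copy whichever one is most cited. Popularity reflects success in a few laboratory favorites, however, and their relatives don't always respond alike. You would end up with soy flour mannitol agar (SFM) and the donor ET12567/pUZ8002, and might see nothing and abandon a usable producer.

Treat the agar as your first variable, because changing it can turn a fruitless mating into a productive one. We don't know the reason, and can't say which your strain will prefer. Start with SFM and casein starch agar side by side, adding 10 mM MgCl₂ to each. Try S17-1 as well as ET12567/pUZ8002, since a methylating donor can deliver over ten times as many clones.

Mix 10⁸ heat-treated, pregerminated spores with 10⁷–10⁸ washed donors, overlay after 14–20 hours, and allow at least ten days. Don't discard late, shiny, sporeless colonies as contamination. Streak them on selective agar free of added magnesium and calcium, and test by PCR, as your one clone may be among them.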